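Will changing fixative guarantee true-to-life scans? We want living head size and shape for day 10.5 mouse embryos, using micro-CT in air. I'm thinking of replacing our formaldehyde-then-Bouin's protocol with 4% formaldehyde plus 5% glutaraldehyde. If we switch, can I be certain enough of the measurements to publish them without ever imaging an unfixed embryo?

No. The switch is worthwhile, but it can still cost nearly a tenth of linear size and leave slight distortion.

Staying with Bouin's risks much more: heads this young can lose roughly a quarter of their length and change shape too. A mixture with only 1% glutaraldehyde is no safe alternative, because heads can come out of the scanner the right size and the wrong shape, perhaps through sagging or handling.

Make your proposed fixative in phosphate-buffered saline and leave the embryos in it overnight at 4°C. Follow with an hour in iothalamate meglumine at room temperature.

Labs don't all see the same effects, so follow six to ten of your own embryos through the process. Take submerged pictures beside a scale before fixing, after each step and after the scan. Reposition and retake a few to learn your error. If the size loss is steady, first try dividing by the fraction that remains. That won't repair shape, so if distortion rivals the features you care about, try gentler handling and a supported mount, then recheck. Make the switch, and keep the fresh imaging.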